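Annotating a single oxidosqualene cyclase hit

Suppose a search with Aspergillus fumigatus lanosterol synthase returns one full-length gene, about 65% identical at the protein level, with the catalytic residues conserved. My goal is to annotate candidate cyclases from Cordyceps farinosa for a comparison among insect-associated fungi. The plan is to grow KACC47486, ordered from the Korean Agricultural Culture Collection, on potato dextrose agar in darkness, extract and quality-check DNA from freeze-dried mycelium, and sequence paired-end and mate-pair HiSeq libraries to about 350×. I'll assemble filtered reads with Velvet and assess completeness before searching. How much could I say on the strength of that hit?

Between mycelium and search result, a cyclase gene has few places to disappear. Medium and darkness affect expression, but the DNA carries silent genes too, and extraction and library preparation should not selectively discard an ordinary coding region at 350×.

Assembly is the first plausible point of loss. Velvet could merge nearly identical copies or break a gene at a repeat, and a good completeness score would not exclude either. Merging, however, requires very high nucleotide identity, whereas cyclases with different functions are usually far more divergent. A broken gene should still give partial hits. Read depth near the genome average would make a collapsed duplicate unlikely.

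The search could then leave a relative behind or attach the wrong function. Some fungi, including A. fumigatus, also have a protostadienol synthase for helvolic acid biosynthesis, which shares the main catalytic machinery. Such enzymes remain similar enough to be found easily with this query, especially by a translated search of the assembly, which bypasses missed gene models. They would also be expected to match less closely than 65%. That identity fits a lanosterol synthase orthologue from another class of ascomycetes, and the fungus needs one to make ergosterol.

The hit therefore supports annotation as a putative lanosterol synthase (ERG7), and as the only oxidosqualene cyclase detected in the KACC47486 assembly. Given good completeness, it is probably single-copy and is suitable for the comparison. A tree including characterised cyclases would firm up the orthology, while the product remains inferred until tested biochemically.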